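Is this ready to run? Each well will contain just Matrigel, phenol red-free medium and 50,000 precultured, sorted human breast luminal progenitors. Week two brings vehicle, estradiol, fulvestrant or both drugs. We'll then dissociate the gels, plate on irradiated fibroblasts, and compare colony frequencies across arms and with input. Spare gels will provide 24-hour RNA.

I paused at the helper cells shared by every arm, since a background that stimulates can leave a treatment little to add. Inside Matrigel, fibroblasts can raise progenitor frequency and probably conceal estradiol's effect. To do that, however, they must be present during the culture period. Yours meet the progenitors after treatment ends, when they serve to reveal colony-forming cells.

Go ahead, with identical feeder plates for all arms. Labs report mixed responses, so check yours against the controls already planned. Read PGR, GREB1, H19 and ESR1 together in your RNA. PGR induction is usual, but unchanged PGR and TFF1 aren't enough to write off a culture.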